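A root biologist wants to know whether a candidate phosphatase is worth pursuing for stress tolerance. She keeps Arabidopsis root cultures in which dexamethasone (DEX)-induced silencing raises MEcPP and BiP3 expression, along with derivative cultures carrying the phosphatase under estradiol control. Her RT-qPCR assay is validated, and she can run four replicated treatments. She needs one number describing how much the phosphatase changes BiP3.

Because PCR roughly doubles its product each cycle, y = Ct(reference) − Ct(BiP3) measures log2 expression. Adding estradiol to DEX-treated derivatives shifts y by E + T, the chemical's effect plus the transgene's.

E cannot be assumed zero: estradiol itself can weaken MEcPP-driven BiP3 induction without altering silencing or MEcPP, although evidence is sparse and cultured roots may differ. DEX-treated parents lack T, so their shift measures E.

Thus T = derivative shift − parental shift. Her first four treatments must be both lines on DEX, with and without estradiol. Unstressed baselines cannot supply E under stress, so they come later.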